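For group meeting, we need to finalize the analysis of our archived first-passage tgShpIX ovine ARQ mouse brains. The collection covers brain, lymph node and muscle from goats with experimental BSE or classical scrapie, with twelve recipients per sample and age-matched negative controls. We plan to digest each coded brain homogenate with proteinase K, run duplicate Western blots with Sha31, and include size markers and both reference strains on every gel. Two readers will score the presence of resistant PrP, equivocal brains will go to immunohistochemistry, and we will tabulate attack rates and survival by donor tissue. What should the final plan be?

If a goat tissue transmitted infection, we need the recipient to have accumulated resistant PrP that survives digestion and carries the Sha31 epitope. Both BSE and classical scrapie should meet those conditions in ovine ARQ mice. Sha31 binds within the protected core, so the different N-terminal trimming of BSE should not hide it, as it might with an antibody directed nearer that end. Having both reference strains on every gel will show that we can detect each.

We might worry that Sha31 alone cannot securely distinguish the two agents. However, the donors were experimentally infected with known agents, and we are asking whether each tissue transmitted. A second, discriminating antibody would consume archived material without changing that table. Incomplete digestion could create false positives, but the age-matched negatives and the expected size shift should reveal it, and the same controls cover changes due to age or transgene expression. Residual inoculum seems an unlikely source of a convincing blot signal after a long incubation.

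The real limit is probably sensitivity for muscle and other samples with little infectivity, where a mouse could die before accumulating detectable PrP. Duplicate blots, two readers and immunohistochemistry deal reasonably with faint signals, and testing every brain catches infections that never became clinical. Early deaths will be apparent from the survival data. Even so, zero positives among twelve means only that we detected no transmission, and first-passage survival reflects both dose and adaptation to the host. Those points limit our wording, but they do not undermine a descriptive comparison by tissue, and further passages would answer a different question.

Our final plan is the one proposed. We will blot and score the coded brains, resolve equivocal cases by immunohistochemistry, and tabulate positives over mice examined, alongside survival, for each donor tissue and agent.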